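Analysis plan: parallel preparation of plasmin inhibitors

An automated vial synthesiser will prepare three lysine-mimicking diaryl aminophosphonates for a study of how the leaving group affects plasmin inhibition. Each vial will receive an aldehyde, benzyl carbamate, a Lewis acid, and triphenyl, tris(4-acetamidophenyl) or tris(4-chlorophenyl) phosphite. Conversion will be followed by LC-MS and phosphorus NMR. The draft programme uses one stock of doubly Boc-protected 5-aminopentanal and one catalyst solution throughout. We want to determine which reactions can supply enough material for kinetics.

The shared stock will be changed to 5-azidopentanal. Automation does not alter the chemistry: the di-Boc aldehyde is expected to give at most 5%, possibly through Lewis acid removal of one Boc, so every phosphite would look poor. The azide should allow about 60–70%, an estimate with sparse support that our pilots will check. It will be washed free of inorganic azide, handled in small shielded batches and never distilled.

Condensations will run for 16 hours at room temperature. Triphenyl phosphite will receive catalytic copper(II) triflate in dichloromethane, and the acetamidophenyl phosphite will receive boron trifluoride etherate in acetonitrile. The chlorophenyl case is an extrapolation, so we will screen those systems and copper or bismuth triflate in THF. Catalysts will be compared only on identical substrates.

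Products will be reduced with polymer-supported triphenylphosphine in THF for about 72 hours, with water for hydrolysis, then filtered. Acceptance requires azide loss by infrared and two intact aryl esters by NMR and mass spectrometry. Preparative scale will equal the moles required divided by the product of the pilot step yields.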